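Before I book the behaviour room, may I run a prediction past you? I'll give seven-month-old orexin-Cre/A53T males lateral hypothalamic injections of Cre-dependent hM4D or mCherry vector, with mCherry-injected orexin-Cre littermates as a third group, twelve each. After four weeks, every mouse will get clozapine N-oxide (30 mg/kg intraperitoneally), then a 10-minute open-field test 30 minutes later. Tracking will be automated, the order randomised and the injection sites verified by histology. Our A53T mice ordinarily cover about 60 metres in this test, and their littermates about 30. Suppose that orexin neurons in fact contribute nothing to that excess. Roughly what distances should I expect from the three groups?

The tempting prediction is 60, 60 and 30 metres, but those baselines come from mice without CNO, and 30 mg/kg is a high dose, roughly ten times a typical one. Mice convert some CNO to clozapine, which reduces locomotion at around 1 mg/kg through native receptors. Even a few percent conversion puts you in that range, and your test falls when clozapine should be present.

Giving everyone CNO balances this between the two A53T groups, but it doesn't preserve their baseline. Nor need it cancel between genotypes, because hyperactivity driven by altered monoamine signalling may be especially sensitive to clozapine. The excess you want to study could shrink in the controls too, leaving little for hM4D to remove.

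Silencing orexin neurons could also reduce ordinary arousal without touching the cause of the excess. That is probably a smaller effect in a brief, stimulating test, but it could put the hM4D group slightly lower.

I would expect both A53T groups to be similar and well below 60 metres, very roughly 30 to 45, with littermates around 15 to 25. The exact suppression needs a pilot. A fall from 60 in the hM4D mice would therefore not implicate orexin neurons, and only a difference from the A53T mCherry group would count. Before booking, compare vehicle with about 1 to 3 mg/kg CNO in mice without hM4D, confirm that the hyperactivity survives, and use that dose with vehicle controls in the main experiment.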